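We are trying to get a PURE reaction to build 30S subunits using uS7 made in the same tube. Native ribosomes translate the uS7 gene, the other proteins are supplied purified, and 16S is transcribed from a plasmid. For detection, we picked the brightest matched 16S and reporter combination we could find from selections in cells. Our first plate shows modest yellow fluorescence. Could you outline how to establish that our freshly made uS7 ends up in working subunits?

Fluorescence in such a mixture has two possible sources: new subunits reading their matched Shine–Dalgarno (SD) sequence, and native ribosomes reading it anyway. The second ranges from undetectable to about 10% of normal expression, depending on the lab. Subunits made from unmodified parts are relatively weak, so this leak can inflate or hide their signal. The first step below matters most.

1. Test your present reporter and a normal-SD reporter with native and engineered subunits separately, including a blank without 16S. For leak, divide native output from your reporter by native output from the normal one. For discrimination, divide engineered output by native output, both from your reporter.

2. If it leaks, one option is to use the complement of the standard strong SD in the reporter and the complement of the native anti-SD in 16S. Check antiparallel pairing and preserve the spacing to the start codon. Leak can drop to assay background, about 2%. That figure rests on limited evidence and other labs' results are mixed, so repeat step 1 with your own leader.

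3. Select for low leak and high discrimination, since a brighter pair can discriminate worse. Native ribosomes must ignore the reporter, but the new subunits are free to translate other messages.

4. Keep a normal SD on the uS7 gene. Begin with 0.03 µM native 30S, 0.3 µM 50S and 0.5 µM of each supplied protein. Include purified bS1, on which the complemented pair depends strongly. Use templates at 20 nM for 16S, 2 nM for the reporter and 4 nM for uS7.

5. Because uS7 binds early, express it for two hours before starting rRNA transcription. Then read fluorescence over four hours at 37 °C.

6. Confirm that leaving out the 16S template gives background. Also compare reactions with and without the uS7 template, bearing in mind that an extra template can lower output through competition.

A signal that depends on both templates supports your claim.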